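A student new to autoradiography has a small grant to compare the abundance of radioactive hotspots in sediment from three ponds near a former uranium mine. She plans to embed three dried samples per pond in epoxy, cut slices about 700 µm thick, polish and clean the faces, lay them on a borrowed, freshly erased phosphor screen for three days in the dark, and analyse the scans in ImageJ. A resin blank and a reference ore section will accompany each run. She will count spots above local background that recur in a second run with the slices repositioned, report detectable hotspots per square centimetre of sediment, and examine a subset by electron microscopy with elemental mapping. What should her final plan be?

A dark spot on the scan could come from a radioactive grain, but also from a screen defect, contamination left by a previous user or scanner noise. Repositioning separates these well, because only a source in the slice moves with it. Activity in the resin, or picked up generally during preparation, should appear on the blank, while the ore section distinguishes a quiet sample from a failed exposure.

Thickness is a more plausible concern. Alpha particles escape from only the top few tens of micrometres, whereas energetic beta particles can arrive from much of a 700 µm slice. Buried grains may therefore give blurred spots with no match under the electron microscope, and close neighbours may merge. This would undermine a count per unit volume, but detectable hotspots per square centimetre remains a fair comparison among slices of equal thickness. Thinner sections would sharpen the image at the cost of signal, labour and plucked grains.

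Natural monazite or zircon could also produce recurring spots that look like mine debris. Those are still real hotspots, and the planned elemental mapping can distinguish them from uranium ore minerals where they reach the surface. Potassium-bearing minerals are probably too weak to add more than a haze. Such a haze, or evenly adsorbed uranium, could hide faint spots in one pond, but that limit is visible in the local background and acknowledged in the word detectable. Three samples per pond will probably resolve only large differences, which is reasonable for a small first survey.

She should go ahead as planned. The blank, reference section, repeat exposure and microscopy already cover the likely sources of false spots, and the result will support a comparison of detectable hotspot abundance, with each pond's three samples as its replicates.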